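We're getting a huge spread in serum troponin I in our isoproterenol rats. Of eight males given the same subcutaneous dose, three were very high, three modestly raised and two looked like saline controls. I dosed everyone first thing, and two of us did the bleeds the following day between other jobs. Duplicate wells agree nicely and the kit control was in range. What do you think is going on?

My best bet is sampling time. After isoproterenol, troponin I peaks at roughly 2 to 6 hours and can be near baseline by 24, so you probably caught the falling tail at different points. Your duplicates and control make the assay an unlikely culprit.

1. Check timing first by plotting troponin against hours since dosing. Higher values in the earlier bleeds would support it. Next time, stagger the injections and bleed each rat at a fixed interval, around 3 hours.
2. Delivery may have varied through leakage or oxidized drug. Make the solution fresh, keep it cold and dark, use one injection site, and pause before withdrawing the needle. A fast heart rate within minutes confirms exposure.
3. Rats really do differ in susceptibility, so expect some spread regardless. Match age and weight, and analyze log-transformed values.
4. Collection may have differed between you, so sort the results by operator and hemolysis. Use the same route and clotting time, and avoid cardiac puncture, which can release troponin.

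If you kept the hearts, H&E sections of the apex and inner left ventricular wall will help. Necrosis in the low rats means you missed their peak, while clean hearts suggest poor delivery or resistance. If the spread persists with fixed timing, pilot bleeds at 1, 3, 6 and 24 hours before changing the dose.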